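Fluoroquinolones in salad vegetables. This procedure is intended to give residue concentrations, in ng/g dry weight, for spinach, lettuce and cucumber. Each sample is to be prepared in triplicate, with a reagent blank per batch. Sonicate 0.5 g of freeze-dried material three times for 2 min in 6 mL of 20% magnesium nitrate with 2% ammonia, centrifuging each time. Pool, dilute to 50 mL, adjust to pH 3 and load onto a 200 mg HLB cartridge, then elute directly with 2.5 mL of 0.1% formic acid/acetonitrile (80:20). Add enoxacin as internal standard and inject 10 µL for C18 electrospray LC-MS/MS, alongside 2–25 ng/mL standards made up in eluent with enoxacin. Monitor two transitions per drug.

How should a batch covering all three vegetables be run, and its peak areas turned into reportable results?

The obvious approach is to read each drug-to-enoxacin area ratio from the standards in eluent and multiply by 5 (2.5 mL per 0.5 g), giving a range of 10–125 ng/g dry weight.

That assumes the ratio behaves alike in eluent and extract. However, the cartridge is eluted without a wash, so residual magnesium salt and plant compounds reach the column and can substantially alter ionisation. The effect varies with vegetable and retention time, so enoxacin cannot be assumed to correct it for every drug. Added last, it also misses extraction losses. Neither triplicates nor a reagent blank would reveal these biases.

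The eluent curve alone therefore cannot support reportable concentrations. Add a water wash before elution, and prepare separate calibration curves in blank spinach, lettuce and cucumber extracts, using standard addition if no blank material is available. Include matrix blanks and pre-extraction spikes for each vegetable. Confirm identity by retention time and transition ratio, quantify against the matching curve, multiply by 5, and report the mean, standard deviation and recovery, stating whether results are recovery-corrected.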